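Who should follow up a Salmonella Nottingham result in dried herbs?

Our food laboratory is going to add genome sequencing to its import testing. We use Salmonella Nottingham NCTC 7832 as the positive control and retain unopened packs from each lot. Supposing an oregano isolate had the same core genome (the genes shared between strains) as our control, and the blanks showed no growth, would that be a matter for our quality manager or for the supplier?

Field matches to NCTC 7832 occur almost only where that control is used, which makes bench contamination hard to separate from a strain that has escaped and is really in the sample. The sequence alone cannot choose between them.

In a different lineage, that of Typhimurium ATCC 14028, isolates with no known laboratory link often match stocks exactly. The evidence is less clear for Nottingham, but if it also lives outside laboratories, blaming your bench could clear contaminated food.

First ask each laboratory that touched the oregano whether it holds NCTC 7832 and had it out at the same time. Then, most importantly, send an unopened pack to a laboratory that does not hold it. Sequencing your isolate again cannot undo an earlier mix-up.

If the strain grows there and sequencing confirms it, treat it as present and investigate the supply chain, including any laboratory contact. If it does not, and your control ran beside the original, suspect contamination and have the quality manager audit that batch. Otherwise record the origin as unresolved. Hold the lot while you check.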